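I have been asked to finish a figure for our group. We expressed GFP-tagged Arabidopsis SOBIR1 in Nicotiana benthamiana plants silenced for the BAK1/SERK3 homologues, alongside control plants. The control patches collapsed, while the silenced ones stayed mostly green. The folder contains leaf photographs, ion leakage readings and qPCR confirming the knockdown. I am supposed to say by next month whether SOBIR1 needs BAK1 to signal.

Before I write that caption, I need to know how much SOBIR1 those green patches contained. My first guess would be plenty, since kinase-dead SOBIR1 accumulates better than the active form. But inactivating a kinase leaves its partner in place, and a partner can support accumulation without any catalysis. I should actually expect less SOBIR1 after silencing. The leaves could be green simply because they are short of receptor.

I will harvest both groups about 40 hours after infiltration with P19, before collapse, and immunoprecipitate from equal total protein, since crude extracts may show nothing. If the band is weaker, the photographs cannot answer the question.

The deciding experiment therefore belongs in unsilenced plants. I will co-express SOBIR1 with a neutral control, wild-type BAK1, or one of two untagged dominant-negative variants that compete with the native protein. D416N is kinase-dead, while C408Y impairs immunity but keeps most kinase activity. I will start at an OD600 of 0.5 per construct and 1 for P19, then adjust the inoculum if receptor levels differ.

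Next I will immunoprecipitate SOBIR1 and stain the gel with Pro-Q Diamond followed by Sypro Ruby. Dividing the receptor's Pro-Q intensity by its Sypro intensity gives phosphorylation per unit of receptor. The neutral control becomes 100%, and kinase-dead SOBIR1 shows me the background. If the variants give less death and a lower ratio than wild-type BAK1 at matched abundance, I can argue for a signalling role. Trying them on Cf-4 with Avr4 will tell me whether that extends to a ligand-triggered response.

I must keep the caption modest, because none of this proves direct transphosphorylation. Nor can I say that BAK1 stabilises SOBIR1 without first checking receptor transcripts and an unrelated membrane protein. Those stunted plants may just express transgenes poorly, and other SERKs may be silenced too.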